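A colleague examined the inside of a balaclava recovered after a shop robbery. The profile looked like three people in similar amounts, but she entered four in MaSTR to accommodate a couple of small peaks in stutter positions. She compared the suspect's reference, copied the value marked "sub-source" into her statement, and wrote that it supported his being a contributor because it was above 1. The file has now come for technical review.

Quoting the sub-source figure is customary for this question, but in MaSTR that label has been attached to the Simple likelihood ratio (LR), which combines loci without tracking contributor position. This probably lets a stranger fit one component at one locus and another at the next. If her fourth contributor is surplus, values above 1 are expected for non-contributors, however good the DNA. Her conclusion is therefore not yet supported.

She should verify the definitions in her version and substitute the Overall LR, labelled "sub-sub-source". For four unrelated unknowns, it places the suspect in each position in turn, multiplies across all loci, adds the four products and divides by four. Non-contributors generally remain below or near 1 on this measure.

She should also run three contributors, repeat both analyses and disclose any conclusion that changes. Because the inflation has been only narrowly tested, she should check many simulated non-contributors under each model. At most about one in a hundred should reach an LR of 100, and values consistently above 1 need investigating.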